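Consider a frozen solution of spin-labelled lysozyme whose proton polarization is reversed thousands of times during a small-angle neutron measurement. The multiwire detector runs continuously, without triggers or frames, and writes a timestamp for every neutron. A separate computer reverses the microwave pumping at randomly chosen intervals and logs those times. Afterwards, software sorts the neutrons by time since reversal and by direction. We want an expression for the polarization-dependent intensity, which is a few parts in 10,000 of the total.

Subtract the cycle mean from the sorted count rates and fit the remainder directly. To see why this suffices, write the rate as

R(Q,t) = [A(Q) + s(Q,t)][1 + d(Q,t)],

where A is static scattering, s is the polarization response, and d is a small detector variation. Averaging all passages through time bin k gives, to first order,

I(Q,k) = A + s(Q,k) + A·d̄(Q,k).

Removing the mean over bins leaves

Z(Q,k) = s − ⟨s⟩ + A(d̄ − ⟨d̄⟩).

The last term matters when each reversal starts a hardware frame sequence. A readout pattern then repeats in every cycle, reaches low Q through wires crossing bright beam spots, and must be removed using an identically cycled blank.

Here the detector has no frame sequence and receives no trigger, and the reversals occur at random times. Its variations therefore fall equally into all bins, so d̄ − ⟨d̄⟩ averages toward zero. Thus Z = s − ⟨s⟩ within noise, and no cycled blank is needed for detector correction. Divide counts by each bin's total exposure, and include polarization-dependent incoherent scattering in the fit.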